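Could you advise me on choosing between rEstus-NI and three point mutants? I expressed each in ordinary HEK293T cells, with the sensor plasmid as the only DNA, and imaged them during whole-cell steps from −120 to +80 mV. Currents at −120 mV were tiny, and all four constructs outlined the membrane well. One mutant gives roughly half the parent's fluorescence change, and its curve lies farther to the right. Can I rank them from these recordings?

Fit each cell's fluorescence curve and compare the constructs directly. Subtract background, correct for bleaching, normalize to −120 mV and use F(V) = Fmax − A/(1 + exp(−(V − Vh)/k)), where A is amplitude, Vh is midpoint and k is the slope factor.

A smaller, right-shifted response would need another explanation considered if you had coexpressed Kir2.1 to hyperpolarize the cells. That channel alters ASAP-type sensors even under clamp, and suppresses them without having to conduct. The loss depends on its abundance and on individual sensor mutations, so such comparisons call for a less interfering channel or a resistant sensor. Your cells received only the sensor and show little inward current, so that cause is absent and you need no extra channel controls.

Calculate ΔF = F(−120) − F(+80) for each cell, and report it with Vh and their uncertainties. Apply your usual seal and series-resistance criteria, and be cautious about fits that never approach a plateau. Attribute the reproducible difference to the mutation, and choose the construct with the largest change over the voltages you intend to study.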